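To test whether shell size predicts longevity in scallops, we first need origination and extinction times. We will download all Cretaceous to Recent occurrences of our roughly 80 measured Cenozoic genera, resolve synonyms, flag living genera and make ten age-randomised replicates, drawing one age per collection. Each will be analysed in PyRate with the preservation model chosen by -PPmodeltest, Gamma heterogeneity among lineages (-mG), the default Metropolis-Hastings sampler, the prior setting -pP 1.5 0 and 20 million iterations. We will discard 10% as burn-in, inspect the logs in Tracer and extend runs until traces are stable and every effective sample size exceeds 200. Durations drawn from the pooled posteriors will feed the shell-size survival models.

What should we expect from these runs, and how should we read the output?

Expect origination estimates somewhat older than each genus's first fossil and, for extinct genera, extinction estimates somewhat younger than its last. Scallops preserve well, so these extensions should be short for common genera, while those with few occurrences will have long, lopsided intervals that depend more on the model. Their times may also mix slowly under Gamma heterogeneity, but your rule for extending runs covers that.

Several apparent hazards are already handled. Including Cretaceous records prevents older genera from being cut off at the start of the Cenozoic, resolving synonyms limits false extinctions caused by renaming, and drawing one age per collection keeps fossils found together contemporaneous. The zero in -pP 1.5 0 asks PyRate to estimate the prior's rate parameter, so it is not an error. Replicates may settle on different values because their input ages differ. Convergence should therefore be judged within each one, and a pooled distribution with several peaks may simply reflect dating uncertainty.

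The step most likely to mislead comes when the times are turned into durations. Living genera have an extinction time of zero in the logs, so subtraction gives their age so far, in a form indistinguishable from a completed lifespan. If the living flag is left behind, the survival model will count them all as dying today, which could create or hide a size effect if survivors differ in size. You may well intend to handle this already. The fitted diversification rates, meanwhile, describe only your measured genera, all of which reached the Cenozoic, so low Cretaceous extinction would say nothing about scallops generally.

Run the analysis as planned, and read the output as a distribution of possible histories. Take whole posterior rows equally from the ten replicates, fit the survival model to each with living genera right-censored, and judge the shell-size effect from the combined uncertainty.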